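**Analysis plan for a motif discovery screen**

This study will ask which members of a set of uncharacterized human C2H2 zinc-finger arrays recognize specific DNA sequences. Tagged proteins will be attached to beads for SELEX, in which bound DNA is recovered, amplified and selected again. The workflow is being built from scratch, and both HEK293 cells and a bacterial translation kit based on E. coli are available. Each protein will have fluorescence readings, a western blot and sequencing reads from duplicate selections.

The usual approach is to use a convenient source, verify expression, and score proteins without motifs as inactive. That would misclassify real binders. For human C2H2 arrays in bead SELEX, either available source gives motifs in fewer than a fifth of cases, whereas wheat germ extract does so in about half. The gap most likely reflects the expression system, although other protocol differences haven't been excluded.

We will therefore obtain TNT SP6 high-yield wheat germ extract and make every array in it first, as an N-terminal eGFP fusion, using 5 µL per selection per cycle.

Success will mean a motif that appears in both duplicates and is absent from an eGFP-only control. We will seek confirmation by a second assay where possible. Fluorescence and blots will document expression only, because unsuccessful preparations frequently look as good as successful ones.

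Arrays that fail will be repeated from HEK293 lysate. A confirmed motif from either source will be accepted, since working preparations agree closely on sequence preference. Arrays that fail in both will be reported as unresolved and excluded from any count of nonbinders.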